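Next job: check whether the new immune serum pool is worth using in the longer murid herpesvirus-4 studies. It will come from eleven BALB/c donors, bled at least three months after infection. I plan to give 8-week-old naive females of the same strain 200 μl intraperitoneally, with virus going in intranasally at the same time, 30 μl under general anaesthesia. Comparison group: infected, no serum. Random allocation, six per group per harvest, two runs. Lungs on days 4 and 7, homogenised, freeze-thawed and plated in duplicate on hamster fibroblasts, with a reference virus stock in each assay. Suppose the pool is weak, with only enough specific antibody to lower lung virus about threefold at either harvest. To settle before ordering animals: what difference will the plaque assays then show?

A threefold reduction is about 0.5 log10. The serum goes in with the virus and will reach the circulation within hours. Mouse IgG has a half-life of roughly a week, so antibody will be present through both harvests. Lung titres on days 4 and 7 should be well above the detection limit, leaving room to measure a drop.

The main question is whether mouse-to-mouse scatter could hide an effect this small. Delivering 30 μl under anaesthesia gets virus into the lungs fairly consistently, and a rough working figure for the standard deviation is 0.3 to 0.4 log. Duplicate plates reduce counting error, and the reference stock tracks assay drift, but neither removes variation between animals.

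With six mice per group, the standard error of the difference would be about 0.17 to 0.23 log, so a single harvest in a single run could miss significance. Both runs together give twelve per group at each harvest, bringing it down to about 0.12 to 0.16 log. The expected effect is then three to four standard errors, which gives roughly 80% power or better at each harvest, and more when both days are analysed together. Scatter would have to be well above my estimate to obscure it in the combined data. The planned 48 mice are enough, analysed on log titres with run and harvest day as factors.

The plaque assays should show geometric mean lung titres about threefold lower in the serum recipients on both days, with a rough 95% interval of 1.5-fold to sixfold at each harvest. Individual titres will overlap, and treated mice will still carry plenty of virus, about a third of the control level. The pool will show up as active but weak.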